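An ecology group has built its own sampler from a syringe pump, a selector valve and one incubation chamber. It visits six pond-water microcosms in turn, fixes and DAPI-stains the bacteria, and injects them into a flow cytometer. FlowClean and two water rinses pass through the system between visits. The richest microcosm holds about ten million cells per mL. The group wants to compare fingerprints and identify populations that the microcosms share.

**What strength of cleaner should they load, and why?**

They should start at 1%, adding 1 mL FlowClean to every 99 mL ultrapure water, and flush the whole shared route. Pouring it in undiluted seems thorough, but clears scarcely more cells than water. Both that and 10% can change DAPI fingerprints, presumably because residual enzyme and detergent reach the next incubation.

**If a population has a million cells per mL in one microcosm, would 20,000 per mL in the next show that it is shared?**

No. That is 2%, and even the recommended wash passes on about 1–4%. Assuming a transfer of just 0.1% would make stray cells look like residents. A separately collected, hand-stained sample can resolve the doubt.

**How can they tell whether the wash suits their device?**

Experience comes from a single setup, so they should process about ten sample and water pairs, calculating percent carryover as 100 × blank concentration / previous sample concentration. They should keep the weakest solution that gives near-minimal carryover while fingerprints stay within replicate variation of manual and water-wash controls.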